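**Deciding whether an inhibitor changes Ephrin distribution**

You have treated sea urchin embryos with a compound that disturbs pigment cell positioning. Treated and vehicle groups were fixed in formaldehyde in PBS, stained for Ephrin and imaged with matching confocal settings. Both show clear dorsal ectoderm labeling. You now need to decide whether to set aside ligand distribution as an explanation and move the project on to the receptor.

A quick verdict of "no change" would overlook most of the ligand. Ephrin signal lies mainly on cytonemes, basal projections reaching up to 15 µm inward. Routine formaldehyde, whether in PBS or seawater, loses them, and so does methanol. Even if your compound eliminated every projection, both groups could look alike.

**Remedy:** Repeat the treatment and fix both groups identically for 20 minutes in cytoskeleton-stabilizing PEM fixative. Withdraw the seawater, whose calcium exhausts EGTA. Add 20 or more volumes of freshly mixed 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ (pH 6.8) at room temperature. Wash gently, block, and label Ephrin and actin. Score projections and cell bodies separately in profile views spanning at least 15 µm of blastocoel.

**Check first:** These amounts and the temperature are generic, and the evidence for PEM is qualitative. Make sure phalloidin reveals long basal threads in vehicle embryos before interpreting their absence elsewhere. Any loss after treatment would still not prove that signaling depends on them.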